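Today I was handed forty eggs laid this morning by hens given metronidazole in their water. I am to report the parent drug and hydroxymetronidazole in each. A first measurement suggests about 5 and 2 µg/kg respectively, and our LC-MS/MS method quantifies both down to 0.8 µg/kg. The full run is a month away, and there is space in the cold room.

What will be left by then? After a month at 4 °C, I should expect roughly 5 × 0.40 = 2 µg/kg of parent and 2 × 0.25 = 0.5 µg/kg of metabolite, so I could no longer quantify the latter. Both survive a month at −20 °C. I will therefore homogenise each egg and freeze single-use portions today. Using the cold room would require a more sensitive extraction and lower calibrators. Those multipliers are thinly supported planning figures, so I would also check stored portions early against today's result.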